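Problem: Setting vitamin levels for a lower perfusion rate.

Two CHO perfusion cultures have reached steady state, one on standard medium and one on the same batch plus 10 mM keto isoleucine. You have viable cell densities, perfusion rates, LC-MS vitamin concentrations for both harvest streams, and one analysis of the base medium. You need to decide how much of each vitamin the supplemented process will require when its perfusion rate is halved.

Solution: Measure riboflavin in the supplemented feed before estimating demand. At this dose, keto isoleucine can remove more than half of it before the medium reaches any cells. Using the base medium as the inlet would count that loss as consumption and carry the error into your new recipe. Thiamine forms adducts when warm, but its level stays essentially unchanged.

1. Assay both finished feeds, using a labeled internal standard to exclude ion suppression.
2. Hold cell-free portions under storage, feed and reactor conditions, then assay again. Cover the longer holds that slower perfusion will bring.
3. Calculate uptake as q = D × (Cin − Cout)/Xv, using each reactor's own perfusion rate, measured inlet and outlet concentrations, and viable cell density. Subtract any chemical loss inside the vessel.
4. Budget for cellular uptake and chemical loss separately, then confirm the riboflavin content of the revised medium throughout its use.

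The size of the loss is only roughly known and its rate is not established, so a fixed correction factor cannot replace these measurements.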